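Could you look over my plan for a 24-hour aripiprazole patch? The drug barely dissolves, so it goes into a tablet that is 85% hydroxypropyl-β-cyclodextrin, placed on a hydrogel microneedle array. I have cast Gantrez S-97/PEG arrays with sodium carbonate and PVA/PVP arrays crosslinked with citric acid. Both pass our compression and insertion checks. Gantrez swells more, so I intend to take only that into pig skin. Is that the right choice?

Start with PVA/PVP. Under so much cyclodextrin, Gantrez/PEG can leave its tips in skin within a day, however well it performs dry. Glucose tablets appear to spare it, and PVA/PVP appears to tolerate cyclodextrin. The evidence is limited, so run both gels in skin for 24 hours, each with your tablet and with a version substituting glucose for cyclodextrin. Before wiping, inspect arrays and skin under magnification and count missing tips. If a gel loses tips only with cyclodextrin, replace that gel. Compare permeation only among pairs that come out whole.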